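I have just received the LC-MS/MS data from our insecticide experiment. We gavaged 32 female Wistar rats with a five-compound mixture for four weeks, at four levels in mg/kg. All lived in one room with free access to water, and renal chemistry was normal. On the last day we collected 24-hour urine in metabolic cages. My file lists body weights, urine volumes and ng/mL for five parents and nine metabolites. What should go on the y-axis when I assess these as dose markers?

Put ng/mL there, and require evidence before replacing it with nanograms per day. Converting the whole file could leave most of your fourteen analytes with poorer dose correlations.

Rats living alike and sampled around the clock probably differ only modestly in dilution. They still differ in uptake and metabolism, and their samples differ in assay recovery. Urine left on the cage funnel then makes volume a noisy multiplier. Lipophilic compounds may hardly respond to urine flow, so they can acquire that noise with no benefit. Your polar metabolites are better candidates, but expect a few hundredths of R² at best, with some losses.

Here is the plan I would follow.

First, compare volumes across the four groups. Any dose trend would be built into the converted values.

Second, add a column for ng/mL × mL. Since you dosed in mg/kg, also divide it by body weight if weights vary.

Third, for each analyte, keep the detected values and center log concentration and log volume on their group means, giving c and v. Conversion changes the residual log variance from Var(c) to Var(c) + Var(v) + 2Cov(c,v).

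Fourth, calculate the slope Cov(c,v)/Var(v). Simple dilution predicts −1, and no flow dependence predicts zero. You need a value more negative than −0.5 for that variance to shrink.

Fifth, fit each measure to dose in an identical set of rats. Draw, say, 2,000 bootstrap samples of animals within groups, and take a 95% interval for the change in R². Adopt amount only where it shows a persuasive advantage.

Finally, examine Spearman correlations and overlap between successive doses. A metabolite may simply level off at the high end.

These expectations rest on little evidence, and the explanation is unproven, so trust your own checks. Any later mass balance will need amounts regardless.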